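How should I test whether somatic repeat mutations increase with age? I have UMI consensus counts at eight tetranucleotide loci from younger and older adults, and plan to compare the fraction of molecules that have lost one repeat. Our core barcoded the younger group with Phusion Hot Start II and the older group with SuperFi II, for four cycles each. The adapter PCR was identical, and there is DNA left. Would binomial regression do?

Regression cannot separate age from enzyme here. Stutter mimics repeat loss, and SuperFi II can generate roughly twice Phusion's amount, although both are proofreaders with DNA-binding domains. Matching the adapter PCR doesn't protect you, because barcoding can influence even raw stutter more, and the fold difference persists through consensus.

That factor is too uncertain to use as a correction. Check it by barcoding one known DNA both ways and calculating n−1 reads over assigned reads per locus. Then remake both groups with one lot of the lower-stutter enzyme before testing age.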